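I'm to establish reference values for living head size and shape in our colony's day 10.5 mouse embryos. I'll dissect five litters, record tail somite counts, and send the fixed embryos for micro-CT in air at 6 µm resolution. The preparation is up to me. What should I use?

Uneven development within litters is the obvious worry, but the somite counts let me adjust for that. What bothers me more is describing life entirely from preserved specimens. Processing shifts water and tissue, and treating everything identically just repeats the bias. Fixed sturgeon sperm heads swell in Diff-Quik stain, by an unknown mechanism, however uniformly the slides are handled. My fixative could likewise bias every head, though downward, leaving a precise but undersized reference.

Bouin's can cost 26–27% of linear size, beyond the familiar 10–20%, which would mean dividing by 0.735. Formaldehyde–glutaraldehyde costs about 2–8%, yet the 1% glutaraldehyde version can keep size and lose shape in air. I'll start with 4% formaldehyde plus 5% glutaraldehyde overnight, then an hour in iodinated contrast. Since experience differs between labs, I'll photograph the first litter submerged when fresh, fixed and scanned, and check size and shape separately.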